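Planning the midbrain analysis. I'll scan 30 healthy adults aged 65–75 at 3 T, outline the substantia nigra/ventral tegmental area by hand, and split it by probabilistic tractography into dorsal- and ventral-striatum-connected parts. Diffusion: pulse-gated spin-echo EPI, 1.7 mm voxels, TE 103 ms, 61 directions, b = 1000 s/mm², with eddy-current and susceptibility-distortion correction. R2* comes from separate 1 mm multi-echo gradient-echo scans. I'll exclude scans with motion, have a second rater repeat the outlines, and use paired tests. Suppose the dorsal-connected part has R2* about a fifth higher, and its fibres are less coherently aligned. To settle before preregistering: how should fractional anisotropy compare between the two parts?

I picture a water molecule in the nigra during the 103 ms before its echo. It wanders roughly ten micrometres, steered by membranes, while pulse gating spares it the worst cardiac motion. Where fibres are less aligned, its neighbours are steered in different directions, so the voxel's anisotropy falls.

Its protons also pass iron deposits and lose phase, which makes me wonder whether the iron-richer part could acquire a false anisotropy. The spin echo refocuses static dephasing, so only part of the R2* difference survives. If R2* is roughly 30 versus 36 per second, R2 might differ by about 2 per second, costing the dorsal-connected part around a fifth of its signal. That loss affects weighted and unweighted images alike and cancels in their ratio, leaving mainly a noise penalty.

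Noise does matter with small voxels and a long echo time. It spreads the fitted eigenvalues, raising anisotropy, while the magnitude noise floor clips the most attenuated directions, lowering it. With 61 directions, b = 1000, an assumed unweighted signal-to-noise ratio near ten and anisotropy around 0.4 to 0.5, I roughly estimate a differential bias of 0.01 to 0.02. An appreciable difference in coherence should give something like 0.05 or more. Reversal would need a very slight structural difference or much poorer signal, and any net inflation would make a lower value conservative.

I also consider water at the border with the highly aligned cerebral peduncle, which could raise values in whichever part adjoins it. Careful outlines should confine that to edge voxels, so I wouldn't expect it to dominate.

I would preregister lower fractional anisotropy in the dorsal-connected part than in the ventral-connected part, reflecting its less coherent fibres. I would report each part's signal-to-noise ratio and an eroded-mask sensitivity analysis, but the higher R2* does not change my prediction.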